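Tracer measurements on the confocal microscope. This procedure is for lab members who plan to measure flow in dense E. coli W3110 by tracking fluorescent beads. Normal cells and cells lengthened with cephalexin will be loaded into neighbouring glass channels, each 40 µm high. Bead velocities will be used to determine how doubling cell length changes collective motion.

Bead tracks taken at face value can assign an effect of clumping to length. Cephalexin can strongly promote clumping in wild-type cells, and the fluorescence image shows only beads.

1. Prepare both lengths from W3110 Δflu, which lacks Antigen 43. This strain has proved usable for length comparisons, although the adhesin's part in drug-induced clumping is still conjecture.

2. Wash both preparations identically and match volume fractions, because equal cell counts would give the long cells about twice the volume.

3. Inspect the densest pair in transmitted light throughout the acquisition period. Count clusters that stay bound, since swirls are temporary and normal swimming can coexist with clumps.

4. If either sample clumps, try removing debris or elongating without the antibiotic. Recheck dispersal and swimming, because a changed preparation can affect both.

5. Compare dispersed samples at the same channel height, since confinement matters. Doubling length weakens this mutant's collective motion at 30 to 50 µm but has no effect at 8 µm. In these 40 µm channels, accept weaker flow from dispersed long cells and report it.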